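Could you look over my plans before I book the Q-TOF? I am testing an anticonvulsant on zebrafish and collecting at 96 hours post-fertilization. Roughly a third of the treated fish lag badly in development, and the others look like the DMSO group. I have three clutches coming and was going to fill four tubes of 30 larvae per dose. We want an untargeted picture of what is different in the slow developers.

At this age, a sensitive Q-TOF can find about as many usable features in a lone larva as in ten. Tubes of 30 may buy you nothing, and each would bury your slow developers among their normal-looking siblings. I would put one fish in each tube and keep its score attached.

Not every lab finds equal coverage, so spend part of your first clutch on extracts of one, two and ten fish. Compare counts after filtering, and look at the presence and precision of metabolites you care about. Return to pools only if singles clearly lose something you need.

Next, pick about three doses that kill 1–20%, watching hatching too, because it can collapse with little mortality. Plate about 16 embryos per dose, one per well, with DMSO siblings from each clutch. Score the survivors, freeze them separately and choose 8–12 per condition, including both delayed and normal fish.

After freeze-drying, bead-mill each in 500 µL of 80% isopropanol and spin it down. Try 20 µL on reversed-phase and 4 µL on HILIC, in positive and negative mode.

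Your only pool should be a reference made from leftover controls, diluted to one larva equivalent. Run about five aliquots per batch, plus blanks and a 50–200% dilution series.

Retain features with a reference median at least 2.5 times the blank median and a reference relative standard deviation under 60%. They should also rise across the dilution series with R² above 0.64 and appear in at least 80% of dilution and biological samples. Don't be alarmed if over nine-tenths go. Divide what remains by the batch's reference median and then the sibling control median.

Color your PCA by phenotype, looking past the first components if delay dominates them. Tally increases and decreases at each dose. Dwindling increases with mounting decreases and severe delay suggest general toxicity, so interpret a lower dose. You still won't know whether the metabolic shifts cause the delay or follow it.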